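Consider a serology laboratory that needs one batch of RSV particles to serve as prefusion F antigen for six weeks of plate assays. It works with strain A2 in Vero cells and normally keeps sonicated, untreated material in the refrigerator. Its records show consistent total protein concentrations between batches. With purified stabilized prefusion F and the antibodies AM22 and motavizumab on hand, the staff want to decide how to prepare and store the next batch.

The routine preparation will probably fail. F refolds irreversibly without any chemical treatment, so its prefusion form can be scarce after sonication and nearly absent after three refrigerated days. Total protein does not reveal this, and later fixation cannot undo it.

Start sampling around 60 hours after infection, scraping and clarifying cold without sonication. Immediately titrate samples beside the stabilized standard in a sandwich ELISA whose capture antibody blocks neither detector. For each detector, multiply the standard concentration at a linear-range absorbance by the sample's dilution factor at that absorbance. Divide the result for prefusion-specific AM22 by that for motavizumab, which binds both conformations, and harvest when this ratio is highest.

Fix fresh material for 12–24 hours at room temperature in a formaldehyde series around 0.05%, including an untreated control. Expect decay near 0.01% and lost binding near 0.3%. These limits rest on thin evidence, so choose the middle of your own range that retains both the ratio and total F. Dialyze into 550 mM sodium chloride, store at −80 °C, verify inactivation separately, and recheck aliquots throughout the six weeks.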